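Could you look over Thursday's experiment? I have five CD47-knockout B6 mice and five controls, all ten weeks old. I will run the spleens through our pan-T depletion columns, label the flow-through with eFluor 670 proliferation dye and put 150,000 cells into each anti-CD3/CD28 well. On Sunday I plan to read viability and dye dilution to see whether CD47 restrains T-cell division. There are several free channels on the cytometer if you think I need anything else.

Use those channels for CD3, CD4, CD8 and NK1.1 on all ten samples, both Thursday and Sunday. If your columns capture NK cells via CD49b, CD11b and B220, immature ones without those markers will flow through. Knockouts carry more, and theirs divide more readily in these cultures, which could mimic your predicted effect.

On Thursday, check purity before labeling and seed 150,000 divided by the CD3+ fraction. On Sunday, score only NK1.1-negative cells bearing CD4 or CD8. Little is known about the error's size, so confirm any difference using sorted T cells.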